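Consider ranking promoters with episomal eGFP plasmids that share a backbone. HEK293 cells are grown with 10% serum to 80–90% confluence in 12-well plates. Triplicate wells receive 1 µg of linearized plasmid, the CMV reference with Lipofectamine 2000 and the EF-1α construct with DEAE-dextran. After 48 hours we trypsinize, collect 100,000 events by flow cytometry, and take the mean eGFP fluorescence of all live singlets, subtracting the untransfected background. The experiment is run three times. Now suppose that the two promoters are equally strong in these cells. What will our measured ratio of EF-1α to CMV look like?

I'll start with what the mean over all live singlets measures. After background subtraction, it is the fraction of cells expressing eGFP multiplied by their average brightness, and both depend on how much plasmid reaches the nucleus. The ratio reflects promoter strength only if delivery cancels. The backbone, DNA mass and cells match, but each promoter has its own transfection reagent.

Could the two reagents deliver about equally? Lipofectamine 2000 promotes endosomal escape and commonly transfects most HEK293 cells, although linear DNA lowers the yield. DEAE-dextran usually reaches a much smaller fraction, is sensitive to conditions, and often needs chloroquine or a DMSO shock to work well. Even a twofold gap would spoil a promoter ranking, and I would expect severalfold or more. Subtracting untransfected background removes autofluorescence but leaves this factor intact, and all three runs will share the bias.

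I wonder whether gating on eGFP-positive cells would rescue the comparison. It would remove the dilution by negative cells, but the positive cells would still carry different numbers of plasmids depending on the reagent, so their brightness would remain confounded.

So with equally strong promoters, I expect a measured EF-1α to CMV ratio well below 1, perhaps 0.1 to 0.3 as a rough guess, and possibly lower. EF-1α would look weaker because less of its plasmid was delivered. I would transfect both constructs with Lipofectamine 2000 under identical conditions, include a fixed amount of a second-colour reporter plasmid, and normalize eGFP to that signal. Equal promoters should then give a ratio near 1.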